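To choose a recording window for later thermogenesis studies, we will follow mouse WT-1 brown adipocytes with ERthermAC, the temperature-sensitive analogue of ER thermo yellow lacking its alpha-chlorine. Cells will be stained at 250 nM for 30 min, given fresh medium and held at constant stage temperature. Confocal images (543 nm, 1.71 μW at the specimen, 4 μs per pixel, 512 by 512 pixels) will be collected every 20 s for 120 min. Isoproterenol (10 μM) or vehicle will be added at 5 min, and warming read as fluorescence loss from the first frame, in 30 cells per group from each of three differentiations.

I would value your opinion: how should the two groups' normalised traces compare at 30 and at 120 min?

If I imagine choosing the wrong window from these traces, my first suspect is bleaching, because it also accumulates as lost fluorescence. Each frame takes about 1.05 seconds, so 360 frames at 1.71 µW deliver about 0.65 mJ. Assuming a field roughly 200 µm wide, that is under 2 J per square centimetre, or on the order of a thousand excitations per molecule. A reasonably stable dye survives tens of thousands or more, so I estimate a loss of a few percent at most. Vehicle cells also receive the same light, so substantial bleaching could hardly hide behind a flat control.

What could that control miss? Isoproterenol might rearrange the reticulum or alter the dye's membrane environment through lipolysis. That could contribute to the amplitude, especially late, so I would inspect the images and avoid converting the loss into degrees. It is less troubling for locating the period in which cells respond, and is unlikely to reverse the order of the groups.

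At 30 minutes, the cells have had 25 minutes of stimulation, enough for lipolysis and uncoupling to begin, though individual cells will start at different times. I expect vehicle to remain close to 1.0 and the isoproterenol mean to be lower, very roughly 0.7 to 0.9, with some cells already dim and others unchanged.

At 120 minutes, I expect vehicle to remain at roughly 0.9 or above, with a wider gap as delayed responders join in. The stimulated mean might be around 0.5 to 0.7 and levelling off, although that depth is a rough estimate that depends on differentiation. I would run the full two hours as planned, then set the later window to end where the difference from vehicle stops growing.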